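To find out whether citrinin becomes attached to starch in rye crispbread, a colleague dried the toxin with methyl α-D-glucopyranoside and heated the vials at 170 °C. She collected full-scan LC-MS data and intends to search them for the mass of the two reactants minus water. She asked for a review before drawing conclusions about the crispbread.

An empty chromatogram would not exclude binding, because methyl glucoside can degrade citrinin without giving recognizable conjugates. She should repeat the heating with starch itself, then release small fragments with heat-stable α-amylase for 30 minutes at 95 °C. Her mass calculation also needs changing. Very little intact ester is seen, so she must subtract CO₂ as well as water and extract [M+H]⁺ at m/z 369.154, adding 162.053 per extra glucose. These assignments lack NMR confirmation, and she should check candidates against digested starch and citrinin heated alone.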